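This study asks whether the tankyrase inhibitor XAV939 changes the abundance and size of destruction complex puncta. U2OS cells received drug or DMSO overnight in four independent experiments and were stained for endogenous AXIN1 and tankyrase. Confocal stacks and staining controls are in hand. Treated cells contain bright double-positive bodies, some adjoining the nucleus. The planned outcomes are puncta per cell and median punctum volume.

Standard segmentation will be used. Separate aggregate scoring is warranted in HEK293 derivatives, where adenoviral E1B-55k can cluster these proteins, although reports are mixed and users of those lines should check by co-staining. U2OS cells lack E1B-55k, so perinuclear bodies will be counted with the rest.

A blinded analyst will subtract background, segment both channels in three dimensions with fixed thresholds, and measure double-positive objects in at least 100 cells per condition. Drug and vehicle will be compared using paired experiment-level summaries, with confidence intervals for both outcomes.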